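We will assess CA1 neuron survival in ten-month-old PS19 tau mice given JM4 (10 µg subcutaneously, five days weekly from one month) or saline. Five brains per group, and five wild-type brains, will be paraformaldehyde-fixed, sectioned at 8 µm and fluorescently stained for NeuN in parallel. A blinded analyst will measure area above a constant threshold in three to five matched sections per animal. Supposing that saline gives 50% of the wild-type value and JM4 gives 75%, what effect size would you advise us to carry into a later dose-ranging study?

The arithmetic gives me a gain of 25 percentage points, or half the deficit recovered, so I want to know whether the measurement supports that. Thresholded area works best in healthy tissue with separate, similarly sized, evenly bright cells. Does diseased CA1 behave enough like that?

Its pyramidal cells are tightly packed, so overlap could hide losses. However, an 8 µm section is thinner than a typical cell body, which limits stacking, and a fall to 50% would show that the measure has ample range.

I also wonder about brightness and size, because stressed neurons can shrink or lose NeuN while still alive. To explain the whole benefit, dimming would have to conceal about a third of the area seen in treated mice. NeuN is normally bright in CA1, staining is done in parallel, and real hippocampal neuron loss is expected in PS19 mice at this age. I would expect some contribution from staining, but more from cell loss. Either way, the estimate transfers to a study using the same readout.

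Finally, is the estimate inflated? Five animals per group make it imprecise, but this is a planned comparison, not the best of many, so I see no reason for a large automatic discount.

I would carry forward 25 percentage points of wild-type NeuN-positive area as the expected effect at 10 µg, with its confidence interval and the between-animal standard deviation. I would size the study to resolve smaller steps, roughly 10 to 15 points, because lower doses will probably give partial effects.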